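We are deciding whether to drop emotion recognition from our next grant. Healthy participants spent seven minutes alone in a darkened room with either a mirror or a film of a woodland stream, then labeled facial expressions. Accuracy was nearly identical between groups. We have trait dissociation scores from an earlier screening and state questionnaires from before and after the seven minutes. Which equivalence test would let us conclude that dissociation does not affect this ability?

No equivalence test can support that conclusion until you know what happened to your controls. Watching a nature film passively, alone and in low light, can raise absorption in anyone and depersonalization/derealization (DPDR) in people with average or high trait dissociation. Your groups may match because both dissociated.

First, estimate the film group's own DPDR change at low, average and high trait scores, such as the mean and one standard deviation either side. If it rose, your null result leaves the question open. Before dropping the topic, rerun it this way:

1. Give controls a neutral factual article to keep them mentally active, matching room, lighting and duration. Say, "Please read this article until I ask you to stop." Retain the film only as a third arm.
2. Continue collecting trait scores on a separate day, where the induction cannot color them.
3. Score DPDR and absorption separately at baseline, after induction and after the faces. Present the faces immediately and briefly, since effects may fade in about ten minutes.
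4. Predict that average and high dissociators will gain DPDR with the mirror and film, change little with reading, and gain absorption everywhere. Low dissociators may show no DPDR change. Warning people about facial illusions brings no reliable benefit.
5. Fit `state ~ condition * time * trait + (1 | participant)`. Contrast reading with the other two arms combined, then film with mirror. Use those contrasts for accuracy too.
6. Repeat the control check on the readers. Evidence for reading is limited and comes from students, and it is not inert for absorption.

If DPDR climbs with the mirror and stays flat with reading, run your equivalence test on those arms, using bounds chosen beforehand. That result can inform the grant.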